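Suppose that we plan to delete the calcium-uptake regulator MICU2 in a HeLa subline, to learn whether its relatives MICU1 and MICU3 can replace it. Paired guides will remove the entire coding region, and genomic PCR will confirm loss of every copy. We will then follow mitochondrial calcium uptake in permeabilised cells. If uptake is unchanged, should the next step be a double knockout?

A surviving truncated protein is the customary suspect, but none can be made once every copy of the coding region is gone.

Less obviously, all the validation concerns DNA, while the inference concerns proteins. Cell lines need not express every member of a family, and removing an unused gene looks just like removing one with an efficient substitute. If this subline makes no MICU2, we would credit its relatives with compensation that never occurred, and a double knockout would really test the loss of just one protein.

There is a precedent in another mitochondrial family: wild-type HAP1 can be without FASTKD2. The observation does not hold in every laboratory, and for HeLa it is only grounds for checking.

The next step, better still taken before editing, is thus to measure all three MICU members in the actual parental stock by RT-PCR and immunoblot. Give each assay an expressing control, and blot enriched mitochondria beside whole-cell lysate, with a mitochondrial loading control. If MICU2 is undetectable, choose a line that makes it. If a relative is undetectable, exclude it from claims about compensation. Then repeat the blots in the clones, where a paralog may have increased or declined, and select any second target from those actually expressed.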